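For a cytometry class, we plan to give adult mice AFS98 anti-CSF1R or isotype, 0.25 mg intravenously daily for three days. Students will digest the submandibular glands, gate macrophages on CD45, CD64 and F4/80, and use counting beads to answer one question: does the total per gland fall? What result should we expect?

You needn't fear that bound antibody will mask your stain, since your gate doesn't use CSF1R.

The count does lump different cells together. Populations that share a developmental signal can respond unequally to its brief withdrawal, and a sum hides a surviving minority. In this gland, the rarer CD206+ macrophages are relatively spared in some labs and markedly depleted in others, so anyone making a claim about them must count them on their own regimen.

That misleads only when the conclusion depends on the minority, however, and your students are asking about the sum. Most adult gland macrophages are CD11c+CD206−, and AFS98 depletes these markedly. Whether the CD206+ cells stay or go, expect a clear fall, and run the total count as planned.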